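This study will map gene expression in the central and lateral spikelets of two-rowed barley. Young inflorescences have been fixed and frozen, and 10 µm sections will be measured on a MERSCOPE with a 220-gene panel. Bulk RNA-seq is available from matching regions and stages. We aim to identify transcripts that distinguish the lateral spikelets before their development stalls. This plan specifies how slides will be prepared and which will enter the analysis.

Transparency will not be an inclusion criterion. Young wheat inflorescences can yield good data while remaining visible, probably because cell walls survive protease and detergent. Barley also has walls, so the endpoint used for animal tissue could exclude every usable slide. We will instead assess background fluorescence, which competes directly with transcript signals.

1. We will mount spare sections, since adhesion, RNA integrity and transcript capture vary among replicates.
2. Before hybridization, we will image autofluorescence at 10× in the DAPI channel and log the illumination settings.
3. Slides will be photobleached in 70% ethanol for 3–8 hours and reimaged at those settings. Persistently bright slides will receive the longer exposures.
4. Following hybridization and gel embedding, slides will spend one day at 47 °C in clearing buffer containing proteinase K.
5. They will then remain in clearing buffer without enzyme at 37 °C for one to four days, according to instrument availability. Visible tissue will not trigger further digestion.
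6. On the run day, we will reassess autofluorescence before staining and add 3 hours of photobleaching if it is high.
7. We will apply DAPI and PolyT and verify staining under the microscope.
8. A slide will qualify when digestion is complete, autofluorescence has declined, and nuclei are clearly distinguishable from background.

After decoding, we will examine counts, blank barcodes, agreement with bulk RNA-seq and the locations of known markers. Rough expectations for wheat with a similarly sized panel are around a hundred transcripts per filtered cell, blanks at a few tenths of a percent, and a Spearman correlation near 0.6–0.7. These depend on the panel and will serve only as guides.

The schedule rests on limited experience in wheat, with no numerical autofluorescence threshold. Our first barley run will therefore be a pilot, in which we compare saved inspection images with decoded quality to set an acceptable background level.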